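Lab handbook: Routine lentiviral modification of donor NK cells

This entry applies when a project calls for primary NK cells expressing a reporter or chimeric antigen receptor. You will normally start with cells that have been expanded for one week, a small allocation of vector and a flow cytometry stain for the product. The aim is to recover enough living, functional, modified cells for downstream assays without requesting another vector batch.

Carry out the transduction for 24 hours in medium adjusted to about 3 cP with methylcellulose. Relative to ordinary medium at 0.8 cP, expect roughly five- to eightfold more transduction, with CARs around the low end and no obvious toxicity. Raising the dose or using a commercial enhancer achieves less.

1. Use BaEV-pseudotyped vector. NK cells have plenty of its receptors but few for VSV-G, which thickening barely helps.
2. Titre on NK cells, because HEK293T cells make BaEV look weaker, and VSV-G stronger, than it will be.
3. Prepare 3% methylcellulose of roughly 56 kDa in basal medium. Time water and 0.1–0.8% dilutions through a capillary viscometer at 37°C. Calculate cP ≈ 0.69 × sample time / water time, and interpolate log viscosity against concentration. Calibration matters because the relationship is nonlinear and varies with grade.
4. Calculate stock volume as final volume × target concentration / 3%. Include the liquid arriving with cells and vector. Take most care here, because both thinner and thicker mixtures perform worse.
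5. Combine 100,000 cells, vector, medium, polymer and 100 U/mL IL-2 in about 200 µL per well of a 96-well plate. Leave out enhancers, which only add cost.
6. Wash with warm medium at 24 hours and continue culture. A second day of exposure gains nothing.
7. On first use, run unthickened medium and several viscosities near 3 cP with the same donors in your intended vessel. Then reduce the vector dose, since saturation can conceal an improvement.
8. Record viability, percentage positive and total viable positive cells around day nine, because carried-over protein exaggerates earlier readings. Confirm target killing. If nothing improves, recheck final viscosity and receptor expression.

Local checks matter because the supporting evidence is small and entirely in vitro. Clinical scale, closed systems and in vivo performance are untested, and no advantage over spinoculation or innate-signalling inhibitors is established.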